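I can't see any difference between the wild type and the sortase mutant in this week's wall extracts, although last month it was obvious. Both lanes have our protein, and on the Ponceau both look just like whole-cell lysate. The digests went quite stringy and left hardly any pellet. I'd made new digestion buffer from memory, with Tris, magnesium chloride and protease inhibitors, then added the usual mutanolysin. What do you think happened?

Your new buffer seems to be missing the osmotic stabiliser, usually sucrose or raffinose. Without it, the protoplasts burst as mutanolysin removes the wall. Released DNA explains the stringiness, and lysis explains the tiny pellet and the Ponceau pattern. Unanchored protein from the mutant's membrane then ends up in the wall extract, hiding the difference.

1. Remake the buffer from last month's recipe. Failing that, use 50 mM Tris at about pH 7, 10 mM magnesium chloride and 20% sucrose, plus inhibitors.
2. Digest fresh cells as usual, without vortexing. This week's extracts can't be separated again.
3. Pellet the protoplasts gently, at around 3,000 to 5,000 g for 10 minutes, then respin the supernatant to remove stragglers.
4. Before blotting, look for a substantial pellet, a runny supernatant and a Ponceau pattern clearly different from lysate. Probe for a cytoplasmic protein too, if you can.

For a quick check, dilute a little digest into water and a little into sucrose buffer. Intact protoplasts should clear in water and stay cloudy in buffer.

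If it still goes stringy, shorten the digestion or try about 30% raffinose. DNase would only disguise the lysis.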